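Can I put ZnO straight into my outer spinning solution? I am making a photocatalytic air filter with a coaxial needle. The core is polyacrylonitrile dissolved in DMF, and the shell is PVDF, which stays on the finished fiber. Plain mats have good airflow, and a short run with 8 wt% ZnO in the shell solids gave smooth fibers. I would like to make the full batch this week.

Yes, disperse the ZnO in the shell and make your batch. Shell loading becomes a hazard when a temporary shell surrounds uncured silicone, because the cores can merge into an airtight film once that shell is washed off. Such fibers should be cured and washed before particles are attached under UV. Your polyacrylonitrile core solidifies as its solvent evaporates, so there is no cure for the particles to disturb and no reason to add a grafting stage. Just measure airflow and activity on the finished filters as you normally would.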